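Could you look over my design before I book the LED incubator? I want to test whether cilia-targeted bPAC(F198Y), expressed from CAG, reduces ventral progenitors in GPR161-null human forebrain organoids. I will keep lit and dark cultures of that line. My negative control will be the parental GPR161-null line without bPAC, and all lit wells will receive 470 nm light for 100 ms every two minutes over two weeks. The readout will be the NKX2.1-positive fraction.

Your design works. Controls go wrong in this system when they carry strongly expressed cytosolic bPAC, because prolonged illumination makes that line lose ventral progenitors too. Your control has no light-driven cyclase, and light by itself does not alter fate, so it is a sound reference.

Grow the groups together, fix them at the same age and count them the same way. Compare the lit ciliary line with its dark cultures and with the lit parent. A lower NKX2.1-positive fraction shows that activating ciliary bPAC is sufficient to reduce ventral fate. Go ahead and book the incubator.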